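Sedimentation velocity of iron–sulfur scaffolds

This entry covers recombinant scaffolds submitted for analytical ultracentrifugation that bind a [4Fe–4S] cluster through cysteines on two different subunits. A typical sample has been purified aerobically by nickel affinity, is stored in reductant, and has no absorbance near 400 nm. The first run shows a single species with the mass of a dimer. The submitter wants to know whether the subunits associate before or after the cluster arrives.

A cysteine site that spans two subunits can also be bridged by a stray metal. Zinc is invisible in the spectrum and tolerates reductant, so even a uniformly dimeric sample may be monomeric when truly apo. Accepting the first run could reverse the order of assembly.

1. Hold an aliquot in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, at room temperature overnight. Everything else depends on thorough metal removal, and brief EDTA exposure cannot be assumed to achieve it.

2. Exchange treated and untreated protein into the same degassed reducing buffer, and spin them at matched concentrations, because dilution alone can separate subunits. Monomer appearing after treatment implicates metal.

3. Run a mutant with alanine at the bridging positions, with and without chelation. Monomer in both cells places the bridge at those cysteines, provided CD or NMR shows normal folding. Delete any second cluster site in a separate construct to test whether the bridging site suffices.

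4. Incubate chelator-free monomer anaerobically overnight with 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide. Desalt and spin in anaerobically sealed cells. If cluster drives pairing, color will sediment with the dimer, unloaded monomer will be colorless, and the mutant will stay monomeric. Partial conversion is normal.

5. Determine iron and acid-labile sulfide as the run starts, because clusters can decay over hours without oxygen. When only dimer is loaded, divide bulk iron per two subunits by 4f, with f the fraction of protein in dimers. This gives clusters per dimer. Deduct those at other sites for bridging occupancy.

6. Report cluster-driven dimerization when these tests agree. Report a probable protein interface if the dimer outlasts both mutation and confirmed metal removal.

Support for this procedure is limited to one protein in vitro, whose metal was not identified. Check yours by elemental analysis before and after step 1, and remember that cellular partners may alter its state.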